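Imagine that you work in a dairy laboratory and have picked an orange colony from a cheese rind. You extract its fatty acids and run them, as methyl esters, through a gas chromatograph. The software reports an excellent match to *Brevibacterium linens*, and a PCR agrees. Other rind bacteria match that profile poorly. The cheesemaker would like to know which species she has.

Before answering, ask what else the software could have chosen. If the nearest species are missing, tell her "*Brevibacterium* sp." Close relatives can have similar fatty acids and identical primer sites, so a sister can pass both tests while more distant bacteria fail convincingly. To go further, compare the genome with the type strain's, looking for average nucleotide identity of at least 95–96%. This trouble appears in some laboratories and not others, so put a known sister species through your own instrument and PCR, and see what they call it.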